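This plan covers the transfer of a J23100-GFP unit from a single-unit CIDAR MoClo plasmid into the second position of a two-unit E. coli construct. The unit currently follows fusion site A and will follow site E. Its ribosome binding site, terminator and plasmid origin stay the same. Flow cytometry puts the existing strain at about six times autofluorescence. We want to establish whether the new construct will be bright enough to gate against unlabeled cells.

We will retain site A directly upstream of J23100 or, if the assembly forbids this, screen for a spacer that restores the original brightness. Matching parts do not guarantee matching output, because RNA polymerase contacts the upstream region containing the scar. J23100 should be expected to lose roughly tenfold or more behind E.

Predicted brightness is 1 + (B - 1)/f times autofluorescence, where B is current brightness and f is the fold loss. With B = 6 and f = 10, this gives 1.5, which is too dim for clean gating.

For the screen, we will confirm the loss behind E and insert 36 random bases there, between scar and promoter. We will measure about two 96-well plates of clones by cytometry, selecting those whose geometric means match the site A strain. Candidates will be retested and sequenced. We will not substitute a spacer designed to be inert, since such designs give unpredictable expression.

Polymerase can reach beyond the spacer, so acceptance requires matching the reference in the finished two-unit plasmid.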